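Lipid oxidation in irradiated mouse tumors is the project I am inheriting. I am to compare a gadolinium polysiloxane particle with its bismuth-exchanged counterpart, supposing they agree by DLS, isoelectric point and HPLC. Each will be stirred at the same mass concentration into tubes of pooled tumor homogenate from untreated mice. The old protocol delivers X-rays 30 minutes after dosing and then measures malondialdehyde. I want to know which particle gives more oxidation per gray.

Dose enhancement depends on how much metal is present when the beam is on. In a living mouse, that amount changes with circulation and clearance, and an exchanged particle can remain in blood and tumor much longer than a parent with matching bench measurements. That is why an injected derivative needs its own interval.

My particles go straight into homogenate. Nothing carries them in or out, so each tube holds what I added, whatever their size, protein binding or rate of breakdown. The old timing will serve.

I will divide the pool into equal aliquots and add vehicle, parent or derivative, with replicate tubes at every radiation dose and unirradiated tubes for each condition. After mixing, I will hold them at the protocol temperature, expose them in the same geometry and assay malondialdehyde against a standard curve. Subtracting each condition's unirradiated value and fitting the slope gives me oxidation per gray.

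I will book one session and irradiate every tube 30 minutes after dosing, as written.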